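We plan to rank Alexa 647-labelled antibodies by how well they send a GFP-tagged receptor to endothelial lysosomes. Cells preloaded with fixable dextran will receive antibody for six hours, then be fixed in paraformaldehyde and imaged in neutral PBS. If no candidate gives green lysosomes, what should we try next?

The readout relies on an outside solution reaching an enclosed space. Whatever cannot cross the enclosure cannot act, however plentiful it is. Vibrio natriegens mutants unable to make a cell wall ingredient cannot be recovered even when the medium supplies it, possibly because it never gets inside.

Here the buffer must reach GFP, which is nearly dark at lysosomal pH. If acidity lingers behind the membrane, effective antibodies could be discarded.

Fixation and neutral buffer can leave lysosomal GFP masked, although residual acidity is an unproven explanation. Before blaming recycling or degradation, treat duplicate fixed dishes with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Compare GFP in dextran-positive compartments with that in untreated dishes at identical settings. If signal emerges, rank the antibodies in permeabilized cells.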